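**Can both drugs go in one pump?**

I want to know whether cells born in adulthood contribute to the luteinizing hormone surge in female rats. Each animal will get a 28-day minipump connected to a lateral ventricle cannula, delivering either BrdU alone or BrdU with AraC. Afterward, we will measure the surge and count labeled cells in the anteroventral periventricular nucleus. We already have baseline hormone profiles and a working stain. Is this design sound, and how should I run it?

**Best answer**

BrdU and AraC infused into a rat's lateral ventricle act mainly on progenitors dividing near the ventricular system. That causes trouble for lateral targets such as the medial amygdala, where even four weeks of infusion appears neither to label nor to reduce new cells. Those targets call for systemic BrdU and a separate check that AraC works there.

Your nucleus borders the third ventricle, however, and is well served by this route. Go ahead with one pump.

1. Prepare 4.5 µg/µL BrdU in artificial cerebrospinal fluid for controls. For the treated group, also include 33 µg/µL AraC.
2. Assign the rats randomly and infuse at 0.11 µL/h for 28 days. This supplies about 12 µg of BrdU daily, plus about 87 µg of AraC in treated animals.
3. Measure the surge on the same schedule in both groups, then collect the brains and confirm cannula placement.
4. Stain matched sections through the nucleus and count them without knowing the treatment.
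5. Calculate knockdown as 1 − (mean AraC count ÷ mean control count), and report it with its uncertainty beside the hormone data.

Expect clear labeling in controls and a substantial but incomplete reduction with AraC. If either is missing, look first at the tubing, the solutions and the stain. Daily BrdU injections would add a month of handling to solve a delivery problem that your target does not have, and they would sample fewer of the divisions than continuous exposure does.

Take care over the wording of your conclusion. AraC will suppress division in several periventricular regions together, so a weaker surge would be consistent with a role for new cells near the ventricles. It would not single out the nucleus you happened to count.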